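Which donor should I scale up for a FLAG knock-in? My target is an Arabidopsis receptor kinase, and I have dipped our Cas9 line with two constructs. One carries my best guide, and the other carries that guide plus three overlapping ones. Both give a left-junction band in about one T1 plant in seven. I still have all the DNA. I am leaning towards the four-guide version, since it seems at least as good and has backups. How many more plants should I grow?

People usually choose by junction rate and treat spare guides as free insurance, but equal junction rates can conceal a severalfold difference in correct alleles. Where one guide is already efficient, extra cassettes may contribute no cutting and can depress precise knock-in.

Go back to your DNA and amplify the positives with primers lying outside both homology arms. For each construct, divide the plants showing the correct full-length allele by all plants screened. FLAG is small, so sequence the product to confirm it.

If the single guide reaches a few percent, scale that one up. If it is well below one percent, the four-guide donor may help, and your second-best guide alone also deserves a try. Then grow about 3/p plants, using the precise rate as p. At 2.5%, that is 120 for a 95% chance of at least one hit.

This advice rests on few loci, and experience elsewhere is mixed. Check it by comparing your constructs' indel frequencies and running Fisher's exact test on the precise counts. If that is inconclusive, default to one guide.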